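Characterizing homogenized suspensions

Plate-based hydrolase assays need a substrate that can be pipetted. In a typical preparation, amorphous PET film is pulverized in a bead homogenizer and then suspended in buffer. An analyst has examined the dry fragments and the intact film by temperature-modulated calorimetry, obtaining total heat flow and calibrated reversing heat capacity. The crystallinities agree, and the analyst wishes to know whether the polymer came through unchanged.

Agreement in crystallinity leaves the question open. Homogenizing, like milling, can convert easily hydrolyzed mobile amorphous PET into resistant rigid amorphous PET, and neither counts as crystal. Only the mobile portion produces the glass-transition step. On the first-heating reversing curve, extrapolate both baselines to the transition midpoint and read their separation. Dividing by 0.405 J/(g·K) gives the mobile fraction, and whatever is neither mobile nor crystalline is rigid. Compare replicates with the intact film, and reject fragments whose mobile fraction has fallen and rigid fraction has risen beyond measurement uncertainty.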